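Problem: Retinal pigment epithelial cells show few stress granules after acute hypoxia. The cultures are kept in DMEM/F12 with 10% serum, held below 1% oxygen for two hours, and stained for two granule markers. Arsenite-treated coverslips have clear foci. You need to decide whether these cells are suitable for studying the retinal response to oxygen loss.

Most people first extend the exposure or deoxygenate the medium. Neither removes the roughly 0.5 mM sodium pyruvate supplied by DMEM/F12, and pyruvate can block granule assembly under hypoxia. The arsenite control verifies your staining but cannot rule out this block.

1. Wash the cells one hour ahead and feed them pyruvate-free, high-glucose DMEM containing glutamine. The 10% serum can stay.
2. Prepare two more sets, one in DMEM/F12 and one in the new medium plus 1 mM pyruvate. Give all three sets identically handled normoxic controls.
3. Draw off half the liquid just before exposure, then flush for ten minutes with nitrogen containing 5% CO2 to get below 1% oxygen.
4. Expose for two hours in total, flushing again midway.
5. Fix on opening, since granules disperse within 15–30 minutes in air.

If foci appear without pyruvate and are suppressed by its return, the medium was hiding the response. This effect rests on limited glioblastoma work, so use the comparison to check it in retinal cells.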